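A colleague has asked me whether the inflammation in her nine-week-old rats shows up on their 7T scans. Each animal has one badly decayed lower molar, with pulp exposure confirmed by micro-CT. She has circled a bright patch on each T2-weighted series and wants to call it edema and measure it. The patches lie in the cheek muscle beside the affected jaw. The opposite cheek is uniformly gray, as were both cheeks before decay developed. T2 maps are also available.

My first question is whether this tissue would be bright in a healthy animal. That matters inside the rat molar, where sound pulp horns routinely have high T2 signal without inflammatory cells. Had she circled horns, I could not have taken their brightness as evidence of disease.

Her circles are in muscle, however, and the same muscle was gray at baseline and remains gray on the other side. There is no normal bright feature here to confuse with a lesion. New, one-sided T2 brightness beside a diseased tooth can reasonably be read as edema, so I will measure it in the usual way.

I will outline each patch on consecutive slices and multiply the summed area by the slice spacing to get its volume. I will then take mean T2 within the patch and within a mirrored region of the unaffected cheek, and compare the paired values with the rat as the unit. She can report soft-tissue edema consistent with inflammation next to the affected molar.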